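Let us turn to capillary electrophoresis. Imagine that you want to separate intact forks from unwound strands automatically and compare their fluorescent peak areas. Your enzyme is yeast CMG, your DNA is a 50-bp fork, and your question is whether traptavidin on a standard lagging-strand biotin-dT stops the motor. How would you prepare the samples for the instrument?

Begin with CMG on bare DNA, in ATPγS. Add saturating traptavidin next, and finally ATP with excess biotin. Why that order? Traptavidin present during loading can halve your product, probably by hindering CMG binding, and a small peak cannot tell you whether the motor stalled or never started.

Use a gel to confirm that the bound fraction is the same with and without free biotin. Also challenge the duplex with biotin alone, since ordinary streptavidin falls off this attachment and calls for a PEG4 spacer. Once both checks pass, compare your peaks.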